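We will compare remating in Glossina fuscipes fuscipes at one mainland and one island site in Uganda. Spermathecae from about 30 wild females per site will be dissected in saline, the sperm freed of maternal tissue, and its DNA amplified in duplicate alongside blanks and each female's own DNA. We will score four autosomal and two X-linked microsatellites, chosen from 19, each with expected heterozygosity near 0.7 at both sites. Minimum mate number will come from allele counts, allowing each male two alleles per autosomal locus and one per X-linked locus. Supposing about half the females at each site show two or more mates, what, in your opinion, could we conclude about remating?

A sperm stored in a tsetse spermatheca can wait there for months, through successive pregnancies, with its DNA tightly packed. A few minutes in saline may stop it swimming but will not alter its genotype, so it still records the mating. Maternal cells travelling with it could add alleles, but your cleaning and each female's own genotype guard against that.

Could two males pass as one? At heterozygosity 0.7, two unrelated males have roughly a 40 to 50% chance of showing no more than two alleles at an autosomal locus, and a 30% chance of matching at an X-linked one. Across six independent loci, that hides under roughly 1% of double matings, similarly at both sites. A likelier omission is a male who left too few sperm to amplify, but that would only make true remating commoner than you observe.

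You could conclude that remating is common at both sites, with about half the females, as a minimum estimate, storing sperm from at least two males. With 30 females, each proportion has a 95% interval of roughly 30 to 70%, so you would have no evidence of a site difference, though a moderate one could be missed. Whether both males father offspring would require genotyping progeny.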